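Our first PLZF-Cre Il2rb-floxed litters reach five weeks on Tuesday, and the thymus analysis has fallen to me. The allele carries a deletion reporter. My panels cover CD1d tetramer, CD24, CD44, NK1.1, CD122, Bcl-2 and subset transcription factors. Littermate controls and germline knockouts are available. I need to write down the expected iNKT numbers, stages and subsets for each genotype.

It is tempting to give both mutants the same prediction because PLZF appears just after positive selection. But what counts is when CD122 disappears. With this cross, excision is rare at stage 0, builds through stage 3 and never reaches everyone. Even deleted cells retain some receptor.

I therefore predict control-like numbers, stages and subsets in the conditionals, with lower CD122 and Bcl-2 in deleted cells. Bcl-xL may explain their survival. In germline knockouts, I expect all three subsets to fall in number, NKT1 most, so NKT2 and NKT17 percentages will rise. Five weeks limits confounding by autoimmunity, though I must confirm that conventional thymocytes develop normally.

At every stage, I will record reporter frequency and calculate CD122 intensity as (deleted − background) / (control at that stage − background). Within each mouse, rising reporter frequency would suggest tolerated deletion, and falling frequency would suggest that escapees are favoured. Cytokine-induced STAT5 phosphorylation could show whether the leftover receptor signals.

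If the populations look normal, I will conclude only that they tolerate this late, partial loss.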